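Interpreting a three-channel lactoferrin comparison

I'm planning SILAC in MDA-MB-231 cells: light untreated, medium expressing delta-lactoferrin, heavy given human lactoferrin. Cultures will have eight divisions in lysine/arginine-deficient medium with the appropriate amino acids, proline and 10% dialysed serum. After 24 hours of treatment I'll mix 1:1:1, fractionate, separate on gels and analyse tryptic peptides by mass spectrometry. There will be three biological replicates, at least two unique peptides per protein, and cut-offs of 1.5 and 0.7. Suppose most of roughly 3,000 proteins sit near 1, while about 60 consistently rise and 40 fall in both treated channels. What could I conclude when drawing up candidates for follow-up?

Both treatment ratios share the light denominator, so stray unlabelled protein could make them fall together. Eight doublings, however, leave at most about 0.4% of the original protein, even before turnover. Dialysed serum limits fresh light amino acids, and added proline suppresses arginine conversion. Reaching a ratio of 0.7 would require roughly 12% unlabelled protein in both labelled cultures. That is far above the expected residue, would shift proteins broadly, and would not explain the 60 increases.

Protein from outside the cells is a narrower concern. Keratins from gel handling, residual serum proteins and the added lactoferrin are all light, so they can appear to fall in both treatments. Routine contaminant filtering deals with these recognisable entries, and lactoferrin's own ratio should be set aside. They do not undermine the wider comparison.

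The roughly 60 rising and 40 falling proteins are therefore, after that filtering, reasonable candidates for a shared response to delta-lactoferrin expression and lactoferrin exposure against a largely unchanged proteome. They can be ranked by effect size, peptide agreement and biological relevance, then confirmed by immunoblotting or targeted mass spectrometry, with a matched vector control for the expression arm. The data support common changes in abundance at 24 hours, while follow-up would establish whether these are direct targets or arise through the same mechanism.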